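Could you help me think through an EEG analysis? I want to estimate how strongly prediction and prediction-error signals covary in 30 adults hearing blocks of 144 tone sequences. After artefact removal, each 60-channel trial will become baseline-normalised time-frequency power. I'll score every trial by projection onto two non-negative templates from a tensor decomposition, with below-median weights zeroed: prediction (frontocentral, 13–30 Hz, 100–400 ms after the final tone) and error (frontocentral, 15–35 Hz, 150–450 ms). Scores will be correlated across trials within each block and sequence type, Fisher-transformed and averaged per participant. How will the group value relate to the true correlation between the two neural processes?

I'll follow a trial through and ask what else each step does. Artefact removal leaves some muscle activity, which raises power in both bands together. Time-frequency conversion smears neighbouring times and frequencies, and a trial-specific baseline gives both scores the same noisy reference. Zeroing weak weights sounds as though it separates the templates, but it keeps their strong frontocentral cores, and non-negative weights cannot cancel shared fluctuations.

That leaves me looking at the projection itself. The templates share 15–30 Hz and 150–400 ms over the same channels, which is about 74% of the prediction window and 63% of the error window. I would be summing largely the same numbers twice. With uniform weights and independent, equal-variance noise, the scores' correlation equals the templates' cosine similarity, roughly 0.7 here, without any neural coupling. The real weights will alter that figure, but the overlap would need to be almost zero to be harmless in noisy single trials. Correlating within blocks and sequence types removes condition differences, while Fisher averaging just estimates the biased value more precisely.

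I therefore expect a substantially positive group value that overstates the true correlation, even if the processes are independent or negatively related. I would fit both templates jointly, then correct the coefficient covariance for estimation noise, since joint fitting alone tends to introduce a negative bias. I would check recovery by adding simulated signals with known correlations to real background EEG. If those cannot be recovered, these templates cannot measure the coupling.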